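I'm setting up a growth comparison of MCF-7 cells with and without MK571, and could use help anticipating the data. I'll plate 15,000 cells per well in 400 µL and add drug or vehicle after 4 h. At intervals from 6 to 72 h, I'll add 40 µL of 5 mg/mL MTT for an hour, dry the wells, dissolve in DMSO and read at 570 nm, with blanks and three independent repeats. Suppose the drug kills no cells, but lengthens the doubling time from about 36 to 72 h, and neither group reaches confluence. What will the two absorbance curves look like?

Living cells reduce MTT to purple formazan, so the blank-corrected absorbance reflects the number of cells multiplied by the formazan each makes in an hour. Your final MTT concentration of about 0.45 mg/mL is standard, and roughly 15,000 to 60,000 subconfluent cells should give an approximately proportional signal.

That proportionality carries over between groups provided the drug leaves formazan production per cell about the same. MK571 inhibits MRP transporters and could shift dye handling or metabolism, but a steady shift would only scale the treated curve up or down, leaving its doubling time unchanged. It would also be visible at 6 h, when cell numbers differ by only about 6%.

You should therefore see two rising curves that start close together and steadily separate. Taking the signal at drug addition as 1, and assuming the slower growth begins immediately, the approximate values are:

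| Time after addition | Vehicle | MK571 | MK571 as a percentage of vehicle |
|---|---|---|---|
| 6 h | 1.12 | 1.06 | 94% |
| 24 h | 1.59 | 1.26 | 79% |
| 48 h | 2.52 | 1.59 | 63% |
| 72 h | 4.00 | 2.00 | 50% |

The vehicle curve will bend upwards as it completes two doublings, while the treated curve will look nearly straight as it completes one. Neither should fall or plateau. On a logarithmic axis, both will be approximately straight, with the treated slope half as steep. A short lag after plating could flatten the beginning of both curves and make the final gap slightly smaller.

The early difference will probably be lost in well-to-well variation, with separation emerging around 24 h and becoming clear by 48 h. At 72 h, the treated wells should read about half of vehicle, even though no cells have died.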